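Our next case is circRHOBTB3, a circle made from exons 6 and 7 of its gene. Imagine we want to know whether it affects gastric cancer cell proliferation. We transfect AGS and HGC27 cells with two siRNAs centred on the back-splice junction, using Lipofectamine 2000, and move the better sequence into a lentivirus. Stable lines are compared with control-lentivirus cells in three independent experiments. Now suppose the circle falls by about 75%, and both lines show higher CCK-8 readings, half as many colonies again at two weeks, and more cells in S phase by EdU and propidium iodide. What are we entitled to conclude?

Your readouts fit together well. CCK-8 alone could reflect metabolism, and a larger S-phase fraction alone could reflect slow replication, but about 50% more colonies alongside both makes increased proliferation the natural reading. The remaining question is whether losing the circle causes it.

Linear RHOBTB3 mRNA contains exons 6 and 7, so it could in principle be silenced too. However, your sequence is centred on the join from the end of exon 7 to the start of exon 6, which the normal mRNA lacks. Each half offers only about ten matching bases, and efficient Argonaute cleavage needs pairing through and beyond the centre of the guide. Weak seed-mediated repression is possible, but a loss of mRNA large enough to explain your phenotype is unlikely. A qPCR across exons outside the circle would readily confirm that it is spared.

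The stable lines also rest on one sequence, so an unrelated off-target effect could recur in both cell lines, and the control virus would not reveal it. Nonspecific hairpin toxicity usually slows growth, whereas your cells grow faster, so that explanation fits poorly. Repression of a particular growth inhibitor remains possible, though less likely than an effect of the intended target. An EdU assay with your second siRNA would be a useful check, and rescue would be stronger because junction-targeting sequences necessarily overlap.

You can conclude that knocking down circRHOBTB3 by about 75% increases proliferation and colony formation in AGS and HGC27 cells, with a greater proportion in S phase. That supports the circle acting as a restraint on gastric cancer cell growth in culture, and I would word it that way, stating that one hairpin was used. The data are consistent with easier passage from G1 into S, but they do not identify a molecular mechanism or establish tumour suppression in vivo.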